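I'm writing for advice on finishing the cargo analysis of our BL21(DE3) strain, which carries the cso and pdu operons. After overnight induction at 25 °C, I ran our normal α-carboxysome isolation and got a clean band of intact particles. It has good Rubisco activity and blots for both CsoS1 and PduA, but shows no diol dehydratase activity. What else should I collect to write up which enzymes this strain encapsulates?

Most people would treat that band as a sample of all the cell's compartments, yet a carboxysome isolation can leave the Pdu population behind. Your PduA signal offers no reassurance, as shell proteins can cross between particles whose cargoes remain largely distinct.

Grow a fresh culture and harvest it as two pellets. Repeat your isolation exactly on one, and follow the Pdu procedure as written on the other. The reason for their differing recovery is unknown, so resist combining them.

For Pdu, wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% propanediol. Shake gently for 50 minutes at room temperature in that buffer mixed 2:3 with B-PER II, plus lysozyme, DNase I, mercaptoethanol and protease inhibitors. Remove debris at 12,000 × g, collect particles at 20,000 × g, then wash and resuspend.

Run both activity assays on both isolates, including single-operon controls because selectivity needs verifying in BL21. Dehydratase in intact Pdu particles would support encapsulation. If it is still absent, examine the lysate and everything you would normally discard.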